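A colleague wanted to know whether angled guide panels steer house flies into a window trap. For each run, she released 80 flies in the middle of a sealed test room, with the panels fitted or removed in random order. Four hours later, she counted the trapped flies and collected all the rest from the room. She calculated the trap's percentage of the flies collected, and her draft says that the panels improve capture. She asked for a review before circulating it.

Data like these arise when a group of insects ends up divided between a trap and the room around it. With T in the trap and R in the room, the trap's share is T/(T+R), and its meaning depends on what sets the total.

Where insects come in from outdoors, a fitting on the openings may also hinder their arrival. R can then fall and push the share up, although T is unchanged or lower. In such a design, the absolute counts must be examined before anyone says that insects were steered into the trap.

Here, 80 flies started inside a sealed room and all were collected. The panels could not affect entry, and each fly fewer in the room was one more in the trap. Her percentage is a sound measure, and the ordinary analysis can proceed.

1. List T and R for every run, confirming that they sum to 80 to catch recording errors.
2. Calculate T/80 for each run, and plot the values with and without panels.
3. Fit a binomial regression with panels as the predictor, allowing for day and rearing batch. Allow for extra variation between runs, because flies tested together may behave alike.
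4. Report the difference in percentage trapped with its confidence interval. Express it in flies as well, with ten percentage points equal to eight flies per run.
5. Keep the claim of improved capture if the interval lies above zero. Otherwise, say that an improvement has not been demonstrated.

No correction for entry is needed. The conclusion applies to flies that are already in the room. Experience with such fittings varies among laboratories, so anyone adopting the panels for an open building should compare actual trap counts there, with and without them.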